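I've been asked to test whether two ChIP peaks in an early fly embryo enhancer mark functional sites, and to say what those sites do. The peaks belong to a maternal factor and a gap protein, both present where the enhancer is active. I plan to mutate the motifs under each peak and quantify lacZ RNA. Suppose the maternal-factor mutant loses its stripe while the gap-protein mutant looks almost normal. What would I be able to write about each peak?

The natural first pass is to write "essential activator" for one peak and "bound but nonfunctional" for the other. Neither follows from those readings. ChIP tells me a protein is there, a lost stripe could mean a released repressor, and a nearly normal stripe could mean a repressor that is already blocked.

I have the even-skipped stripe 2+7 enhancer in mind. In embryo reporters, its Hunchback-site mutant has only a slightly weaker stripe 2, while its predicted Caudal-site mutant has none. Yet stripe 2 is back in the combined mutant. Hunchback can silence that stripe, and the sequences at the Caudal sites ordinarily stop it. Whether my two factors have such a relationship is something I have to test.

First, I'll check that the gap protein represses in other contexts. Together with its presence in these cells, that would make it a sensible candidate.

Second, I'll design both sets of substitutions, looking for overlapping motifs I might damage, and order a construct that carries both sets.

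Third, I'll put the wild type, the two singles and the double into the same insertion site and measure the stripe at the same stage.

Fourth, I'll ask what the gap-site mutation does in each background, which is the part that matters most. If it restores the lost stripe and does not raise the intact enhancer's output, I'll infer counter-repression, and both peaks will contain functional sequences. If it raises output in the intact enhancer as well, I have ordinary repressor sites, and the rescue doesn't demonstrate blocking. If the double stays silent, activation and a different repressor are both still in play, so I'll write only "required for expression."

Even with a clean rescue, I'll assign the blocking to the mutated sequences, because a peak doesn't prove that the maternal protein does it. The double mutant goes into the first round of injections.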